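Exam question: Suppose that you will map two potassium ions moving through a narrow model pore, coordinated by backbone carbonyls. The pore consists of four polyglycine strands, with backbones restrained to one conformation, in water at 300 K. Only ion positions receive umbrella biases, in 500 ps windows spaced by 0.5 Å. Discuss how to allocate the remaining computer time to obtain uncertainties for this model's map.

Model answer: Backbone coordination and brief windows raise the possibility of a sluggish internal coordinate that ordinary error estimates miss. In CLC-ec1, for example, a phenylalanine side chain alters its ion-binding amide from outside the pore, and poorly sampled rotation can hide a stable state. Time there must go to rotamer-specific maps and to torsional profiles at each occupancy.

That mechanism requires a side chain with rotamers. Glycine has only a hydrogen in that position, so this pore contains no χ1 torsion at all, and its backbone conformation is fixed by the model's definition.

The time should therefore go to ordinary independent repeats, with fresh solvent configurations and velocities. Discard equilibration, check overlap, and run WHAM on each repeat. Align the maps at a common reference and report their mean and standard error.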